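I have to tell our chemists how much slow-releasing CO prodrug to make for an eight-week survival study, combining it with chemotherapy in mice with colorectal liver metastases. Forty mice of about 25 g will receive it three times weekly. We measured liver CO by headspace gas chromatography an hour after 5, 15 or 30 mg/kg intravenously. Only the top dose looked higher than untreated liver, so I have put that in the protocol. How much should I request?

Untreated organs already contain roughly 8–9 pmol/mg of CO, and variation of 1–2 between mice can conceal what an effective prodrug dose adds. Your liver readings therefore neither exclude the lower doses nor show that 30 mg/kg works. The order depends on that choice, so request a pilot batch first.

1. Confirm tolerability and check carboxyhemoglobin in healthy mice. A low carboxyhemoglobin is no reason to drop a dose.
2. Test the candidates for two to four weeks in your liver metastasis model, starting with about six mice per group. Have the chemists also make the CO-depleted product, so that every dose has a matched control for effects unrelated to CO.
3. Include concurrent schedules with the same weekly total, for example one 15 mg/kg injection and three of 5 mg/kg. Splitting may work better, but the evidence is thin.
4. From weekly images, fit log(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations clustered by mouse. Here d is the change in growth rate relative to the depleted control.
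5. Commit in advance to the lowest tolerated dose with a worthwhile effect and a 95% confidence interval for d entirely below zero. Leave liver CO out of this decision unless you have shown that it tracks response.
6. Verify tumor burden histologically and examine a marker such as nuclear SP1, which can support the result but is not validated for dose selection. Check tolerability alongside the chemotherapy too.

Then calculate the order as dose × body mass × injections × mice. At 5 mg/kg, that is 5 × 0.025 × 24 × 40 = 120 mg, whereas 30 mg/kg requires 720 mg. Add an allowance for handling losses and for the depleted controls. Choosing from liver CO could commit you to six times the compound, and the mice to six times the dose, that the study needs.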